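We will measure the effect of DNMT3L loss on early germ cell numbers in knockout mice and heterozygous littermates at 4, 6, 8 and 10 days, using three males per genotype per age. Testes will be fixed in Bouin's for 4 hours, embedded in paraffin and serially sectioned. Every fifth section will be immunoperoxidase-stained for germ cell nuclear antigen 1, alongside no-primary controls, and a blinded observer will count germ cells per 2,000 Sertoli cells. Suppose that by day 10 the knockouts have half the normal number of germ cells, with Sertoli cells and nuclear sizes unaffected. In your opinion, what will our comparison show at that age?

I start with a germ cell in a heterozygous male. It has one working copy of Dnmt3L while it lays down methylation around birth, and then it resumes dividing and heads towards meiosis. If one copy were insufficient, the controls would be depleted too, and the knockout's deficit would look smaller. To erase the difference, though, heterozygotes would have to lose about as many cells as knockouts, and even a 10% shortfall would only move the ratio from 0.50 to about 0.56. Heterozygous males are fertile and the defect behaves recessively, so I expect little or no shift.

Next I ask whether a surviving knockout cell is still recognisable when it is counted. It may be delayed in development, but germ cell nuclear antigen 1 is strongly expressed from gonocytes through spermatogonia and early spermatocytes, which covers the stages present at day 10. A delayed cell should therefore still stain. Once the testis is removed, Bouin's penetrates such a small organ well within four hours, leaving little opportunity for cells to change or lose their antigen differently between genotypes.

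Finally, I consider the cell's chance of appearing in a section. Larger nuclei are cut more often, and tubules shrink when germ cells are lost. Here nuclear sizes are unchanged, and counting against an unaffected Sertoli population largely removes the effect of shrinkage.

I expect the comparison to show the real deficit. At day 10, knockouts should have about half as many stained germ cells per 2,000 Sertoli cells as their heterozygous littermates, with visibly more sparsely populated tubules. The counts will not by themselves distinguish reduced proliferation from increased death, but the design is sound for measuring the difference in numbers.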